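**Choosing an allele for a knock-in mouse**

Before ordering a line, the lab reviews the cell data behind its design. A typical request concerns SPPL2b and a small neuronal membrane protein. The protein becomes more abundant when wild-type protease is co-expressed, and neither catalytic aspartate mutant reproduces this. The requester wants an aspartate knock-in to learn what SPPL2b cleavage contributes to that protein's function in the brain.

Both inactive constructs alter residues that can also grip and protect an uncut partner. A mouse carrying either change could therefore show a binding defect that gets blamed on lost cleavage.

1. Make several PAL-motif variants, because these can stop catalysis while sparing the aspartates. Require normal expression, normal localization and no detectable processing of an established substrate.

2. Test one beside vector, wild type, both aspartate mutants and an active mutant altered near an aspartate. The last reveals effects of local disruption.

3. Estimate R = (mutant − vector)/(wild type − vector) from normalized abundance. Give its uncertainty, since a nonsignificant difference does not prove equivalence.

4. Measure co-immunoprecipitation relative to recovered target, because scarce target can mimic weak binding.

5. Prefer an inactive allele that still binds, since it best isolates cleavage. If its R approaches one, the increase needs no proteolysis, so reconsider the mouse's purpose. If every inactive allele loses both binding and effect, postpone the order.

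6. Check the allele at endogenous levels in cells first, because this precaution rests on overexpression of just one protease and partner.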